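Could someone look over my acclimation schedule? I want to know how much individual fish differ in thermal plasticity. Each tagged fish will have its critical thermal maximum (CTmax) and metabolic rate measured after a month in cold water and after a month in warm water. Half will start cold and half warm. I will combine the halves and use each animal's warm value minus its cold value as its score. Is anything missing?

You need to find out whether your cold values depend on what came before them. Killifish acclimated and tested at 28°C, then given four weeks at 12°C, have a CTmax roughly 1°C above that of fish tested cold first, and a lower metabolic rate. At 28°C, neither trait shows a clear difference between orders.

Reversing the order for half the fish therefore cancels nothing. The warm starters get smaller CTmax scores and, less markedly, larger metabolic scores, and pooling passes this off as variation among individuals. Your species and temperatures may behave differently, so check them:

1. Decide how big a gap would matter, given the individual differences you hope to resolve.
2. Take about 30 matched fish and keep half cold.
3. Give the others your warm acclimation, a warm CTmax trial and your planned month of cold.
4. Measure both groups in the cold on the same days.
5. For each trait, calculate a 95% confidence interval for the gap: the difference in means ± t × √(s₁²/n₁ + s₂²/n₂), where s and n are each group's standard deviation and size, and t is about 2.05.

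If a change is needed, a reasonable first attempt is to test everyone cold after about eight weeks of cold, then warm four weeks later. Where both orders are essential, six to eight weeks for the return to cold may be enough. Keep prior warm trials to a minimum and verify in spare fish that the gap has gone. With either design, include constant-temperature controls to reveal effects of time and retesting.

If you use both orders, fit a temperature-by-order interaction, compare orders at each temperature and repeat your analysis within each order. Matching warm values cannot vouch for cold ones, and a cold gap cannot say which order is right.

Keep your monthly schedule only if the intervals rule out a gap that matters. Otherwise, since you are comparing individuals, start them all cold.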